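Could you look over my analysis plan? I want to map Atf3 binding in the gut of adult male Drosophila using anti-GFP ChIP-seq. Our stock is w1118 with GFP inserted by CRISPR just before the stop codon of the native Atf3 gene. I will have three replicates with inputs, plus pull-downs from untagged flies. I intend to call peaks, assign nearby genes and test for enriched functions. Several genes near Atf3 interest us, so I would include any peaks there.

Your plan is sound, including for the genes near Atf3. That neighborhood becomes a problem when Atf3::GFP is supplied on a BAC. Roughly a quarter of calls then land in the interval the clone came from, despite control subtraction, and they have to be set aside pending further support. Your tag is in the native gene, so the flies have no added copy of the surrounding DNA and no BAC chromatin to pull down.

I would proceed in the usual way.

1. Align the reads, check library quality and apply your normal mapping and blacklist filters.

2. Call peaks in each replicate against its input, and use the untagged pull-downs to remove background from the GFP antibody.

3. Retain the peaks that reproduce across replicates, using the same thresholds throughout the genome.

4. Assign those peaks to genes and test functional enrichment against a background of genes expressed in the gut.

If peaks beside Atf3 pass these criteria, put their genes on the candidate list with all the others.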